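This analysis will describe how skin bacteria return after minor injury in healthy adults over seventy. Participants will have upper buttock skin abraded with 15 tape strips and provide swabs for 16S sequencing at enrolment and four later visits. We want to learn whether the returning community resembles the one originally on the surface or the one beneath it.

The deep reference will come from about 10 strips, because 15 usually leave no detectable bacterial DNA, and a contaminant profile would understate recovery. As findings vary between laboratories and older skin may differ, pilot qPCR at 0, 5, 10 and 15 strips will identify the deepest level reliably above blanks.

Each baseline depth will occupy its own patch on the buttock opposite the wounds. Each visit will use a previously unswabbed 15-strip patch. We will report weighted UniFrac distances to that participant's surface and deep references.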